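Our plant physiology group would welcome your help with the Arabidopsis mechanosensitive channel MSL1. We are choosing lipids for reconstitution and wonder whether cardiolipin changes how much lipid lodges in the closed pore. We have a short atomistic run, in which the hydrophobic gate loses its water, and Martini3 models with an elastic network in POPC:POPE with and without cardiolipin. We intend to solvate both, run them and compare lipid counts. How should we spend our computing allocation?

Divide it among four conditions, giving each membrane a hydrated pore and a water-excluded one. A gate that dries atomistically may stay flooded under an elastic network. Your two planned runs could then understate lipid entry and suggest a cardiolipin effect that a dry gate lacks.

Start with short tuning runs. Strip the water from the gate and keep it out with a sphere acting only on water, using V = ½k(R − r)² when the distance r from the gate's centre is below R. Adjust R and k until the gate is dry and its surroundings remain wet. Use backbone restraints near 1 kJ/mol/nm² everywhere, and check that the gate stays on the sphere.

Next, give each condition tens of microseconds, spread over separately built replicas. Tally water, headgroups, tails and individual lipids, multiplying beads by about four for comparison with your atomistic run.

Finally, state the cardiolipin effect once for each hydration state. The dry runs cannot say how often the gate dries. I am extrapolating from BK, so check early whether your gate retains water without the sphere.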